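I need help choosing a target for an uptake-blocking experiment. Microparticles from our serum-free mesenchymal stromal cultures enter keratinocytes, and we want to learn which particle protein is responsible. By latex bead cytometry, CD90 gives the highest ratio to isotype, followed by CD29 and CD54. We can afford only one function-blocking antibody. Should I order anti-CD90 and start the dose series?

Each antibody has its own tendency to stick to microparticles that lack its antigen, and an isotype need not match it. Your ranking could therefore reflect stickiness, so rebuild it before ordering.

For each marker, find cells confirmed to lack it, ideally several types, and prepare their microparticles exactly as you prepare the stromal ones. Stain equal amounts with the identical filtered, titrated conjugate at the same concentration, including a known positive control. Subtract the negative particle signal from the stromal signal. A candidate stays on your shortlist only if that difference reliably exceeds the spread across negative preparations.

Run all three antibodies on blocked beads without particles as well, since blocking may leave binding to latex. Where that persists, try staining and washing before coupling, with an antibody-only tube alongside. Keep the negative particles regardless, as CD90 can look falsely positive even with pre-staining.

Choose among the surviving candidates on biological grounds, and confirm your choice by immunogold electron microscopy. A marker that fails may still be present, but these data would not justify spending your budget on it.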